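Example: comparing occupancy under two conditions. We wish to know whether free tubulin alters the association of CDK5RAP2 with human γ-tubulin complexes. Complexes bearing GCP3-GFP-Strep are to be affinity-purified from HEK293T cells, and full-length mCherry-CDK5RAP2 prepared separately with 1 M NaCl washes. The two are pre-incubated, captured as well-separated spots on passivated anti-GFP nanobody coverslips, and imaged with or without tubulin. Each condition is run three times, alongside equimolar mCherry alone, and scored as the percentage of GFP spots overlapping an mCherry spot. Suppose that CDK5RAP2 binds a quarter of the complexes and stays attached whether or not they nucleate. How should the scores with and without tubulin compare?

I start with what the score counts: the fraction of immobilized complexes carrying detectable mCherry. Binding is established during the shared pre-incubation, and CDK5RAP2 is assumed to stay attached through nucleation. Tubulin may make some complexes grow microtubules, but these remain tethered by their GFP, so neither the numerator nor the denominator should change.

Could some overlap be false? CDK5RAP2 is a large coiled-coil protein that might stick to the coating or the GFP tag, and mCherry alone would not fully reproduce that stickiness. Anti-GFP nanobodies generally do not recognize mCherry, though, and I see no particular reason for CDK5RAP2 to bind GFP. Surface sticking would produce mainly chance overlaps. As a rough estimate, one stray spot per ten square micrometres and a matching radius of 0.2 µm would give about 1% overlap. To mimic 25%, I would need more than two spots per square micrometre, an obviously crowded field on a passivated surface. Even if tubulin blocked all that background, the score would move by only about a point. Shifting one channel relative to the other would measure this from the existing images.

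I also wonder about complexes whose CDK5RAP2 is invisible because mCherry has not matured or has bleached. That could lower the score noticeably, although having more than one tagged molecule per complex softens the loss. To create a difference between conditions, tubulin would have to change detection itself. With the same protein preparation and matched illumination, that is unlikely, provided any tubulin label stays out of the mCherry channel.

I therefore expect essentially the same score with and without tubulin, about 25% or somewhat less in both, with mCherry alone near the chance level. That would correctly indicate that free tubulin does not measurably change CDK5RAP2 occupancy under these conditions.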